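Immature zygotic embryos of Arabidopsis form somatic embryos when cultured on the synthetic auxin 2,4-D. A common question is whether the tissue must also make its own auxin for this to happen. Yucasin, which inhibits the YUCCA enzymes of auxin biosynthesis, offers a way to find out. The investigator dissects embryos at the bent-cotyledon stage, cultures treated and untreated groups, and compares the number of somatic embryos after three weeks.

Give the explants one day without yucasin before treating them. Freshly dissected embryos plated straight onto the inhibitor can all die. Since dead tissue forms no embryos, a partial requirement for auxin synthesis can then look absolute. A healthy solvent control cannot exclude this, because it never meets the inhibitor.

1. On day 0, plate every explant on solid B5 with 2% sucrose and 4.5 µM 2,4-D.
2. On day 1, move the explants to the same medium with yucasin or matched solvent (0.1% DMSO). Transfer both groups to equalize handling.
3. Try 50, 100 and 150 µM, and select a dose that lowers yield while the tissue stays alive. Expect little effect at 10–20 µM.
4. Record survival and growth throughout, separately from yield.
5. On day 14, transfer to half-strength MS with 1% sucrose and no 2,4-D. Count embryos on day 21.

If none form, check when exposure began and whether the explants grew or were bleached and arrested. A zero after direct plating, with survival unknown, is inconclusive and calls for a repeat with preculture.

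The delay still starts treatment about five days before new embryo identity is detectable. To locate the affected stage, image a WOX2 reporter on days 5–9. Cotyledon signal normally appears weakly on days 6–7 and then strengthens. Signal that appears and fades supports a role in maintaining identity, although residual synthesis or auxin made during preculture could contribute to initiation.

Confirm specificity with a second inhibitor, L-kynurenine, and by adding back IAA. Titrate both, since doses suited to the more sensitive AHL15 overexpression system may not suit 2,4-D cultures.

The evidence for lethality is limited to one laboratory's observation, and the transport inhibitors NPA and 1-NOA can be used from dissection. For other compounds or explants, first compare survival after immediate and delayed exposure.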